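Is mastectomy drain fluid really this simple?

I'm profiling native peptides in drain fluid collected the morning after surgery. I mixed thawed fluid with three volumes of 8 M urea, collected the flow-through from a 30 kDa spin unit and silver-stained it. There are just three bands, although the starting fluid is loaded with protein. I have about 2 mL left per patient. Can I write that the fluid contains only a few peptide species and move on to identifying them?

Best answer: So far you can only write that urea alone recovered three bands. That preparation understates peptide richness. Adding RapiGest or trifluoroacetic acid (TFA) before the spin gives fuller gels and more identifications, possibly by reducing binding to the membrane or the proteins above it. Sequencing your current flow-through would carry the loss forward.

Go back to one patient's fluid and do this:

1. Set up three tubes, each holding 100 µL of fluid and 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Make the first 0.05% in RapiGest and the second 0.1% in TFA. The third is your reference. Don't economise with 25–50 µL of fluid, as you will identify less.
2. Let them stand at room temperature for 30 minutes while you rinse 30 kDa regenerated cellulose units with buffer.
3. Spin at 14,000 g for 30 minutes. Wash each unit with 100 µL of its extraction buffer and add that to its flow-through.
4. Compare roughly 22 µL per tube on a silver-stained 10–20% Tricine gel, including a lane with 1 µL of unfiltered drain fluid. Extra bands with either additive mean that your extraction was the bottleneck.
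5. Add 5 µL of 10% formic acid to 80 µL of each pool, desalt with StageTips and acquire LC-MS/MS data. Skip digestion.
6. Search without enzyme specificity at a 1% false discovery rate, permitting deamidation and oxidised methionine. Pick your buffer on unique peptides, because protein numbers may barely move.

Well-extracted acute wound fluid can yield a few thousand peptides across several merged Orbitrap injections. Treat that as a loose guide, since the evidence is limited and counts don't measure absolute recovery. Finally, run one preparation through two separate filters to gauge variation, and repeat both preparation and injection before saying that a patient lacks a peptide.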